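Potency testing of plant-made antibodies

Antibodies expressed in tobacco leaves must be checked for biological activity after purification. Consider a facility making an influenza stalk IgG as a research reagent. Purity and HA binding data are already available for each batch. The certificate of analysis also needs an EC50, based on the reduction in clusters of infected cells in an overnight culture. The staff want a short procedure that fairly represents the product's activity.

Build the test around an overlay containing antibody at the full test concentration. Cluster formation depends on spread, which a stalk antibody can restrict after entry. Simply pretreating virus and washing the mixture off misses this contribution, and a sound batch may appear to have about a tenth of its potency.

Inoculate confluent MDCK-SIAT1 cells in 24-well plates with enough virus for 30 to 60 foci. After an hour at 37°C, substitute 0.5% Avicel carrying eight threefold antibody dilutions centered on the anticipated EC50. Stain nucleoprotein after 16 to 20 hours, and count foci using a preset five-cell minimum. Obtain the EC50 by fitting 100 × (1 − treated foci / untreated foci) against log concentration.

Experience with this format is too limited to assume it suits a new product. Qualify it with triplicate continuous, overlay-only and washout titrations, extending the last to about 100 times the anticipated EC50. Pretreatment can be omitted when the first two agree within replicate variation. Print the exposure schedule and focus definition on the certificate.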